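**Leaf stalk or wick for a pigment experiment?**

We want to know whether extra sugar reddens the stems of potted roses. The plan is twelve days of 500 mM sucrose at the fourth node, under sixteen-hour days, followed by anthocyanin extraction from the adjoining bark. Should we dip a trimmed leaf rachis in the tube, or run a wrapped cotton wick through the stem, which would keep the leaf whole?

**Best answer**

Think about what the liquid crosses on its way in. One option sends a strong solution along fibers with a large surface. Any water lost there leaves its solute behind, and the stronger the starting solution, the less drying it takes to form a solid.

That is probably why sugar at 300 mM and above can crystallize along cotton wicks in rose, even protected ones. At 500 mM, an unknown share of your dose could stay on the cotton, and green bark might persuade you that sugar has no effect on pigment.

Keep the concentration and use the rachis. On the leaf at the fourth node, remove all but the two leaflets nearest the stem, and immediately submerge the cut tip in a supported 1.5 mL tube of solution. Refill so that it stays covered. After a week, cut off another 0.5 cm and put it straight back. Feed controls the same way with mannitol of matching osmolarity, so that both groups lose the same leaflets.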